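A biochemist would naturally assume that one buffer gives two sugar polymers an equal chance to bind a protein. Yet standard calcium buffer exaggerates how poorly oxidised yeast mannan binds human mannan-binding lectin. Extra calcium partly restores its signal, possibly by screening charges, while leaving native mannan's unchanged.

Someone encasing proteins in silica for storage might likewise trust the standard Tris buffer. It suits basic proteins, but acidic ones can yield almost no powder, probably because they attract silica poorly. In glycine, some are captured almost completely. In both cases, part of an apparent defect belongs to the test conditions.

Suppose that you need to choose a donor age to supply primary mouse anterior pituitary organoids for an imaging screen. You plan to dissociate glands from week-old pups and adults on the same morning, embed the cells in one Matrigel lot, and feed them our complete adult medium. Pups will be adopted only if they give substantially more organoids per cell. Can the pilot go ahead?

This pilot also judges different candidates under conditions that suit one, which tends to shortchange the other. The medium corresponds to the standard buffer, and pup cells to the oxidised mannan or acidic protein. You would probably see similar yields and reject the better source.

The chemistry differs, however, and here the cure is to remove ingredients. The adult factor mixture suppresses neonatal outgrowth, whereas a reduced mixture raises it greatly with no detectable change in adults.

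1. Prepare supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at our usual doses.
2. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
3. Divide at least three independent preparations per age between reduced and complete medium, at 10,000 cells per dome.
4. Count before passaging, verify that adult yield is preserved, and choose the donor age from the reduced-medium counts.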